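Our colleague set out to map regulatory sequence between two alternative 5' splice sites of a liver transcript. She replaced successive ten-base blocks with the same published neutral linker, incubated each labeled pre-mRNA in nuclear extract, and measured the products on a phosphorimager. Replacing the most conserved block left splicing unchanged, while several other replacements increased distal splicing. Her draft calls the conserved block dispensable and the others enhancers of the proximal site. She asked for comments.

Each replacement removes one sequence and adds another, so these conclusions depend on the linker doing nothing. A linker vetted only for exonic signals may carry an intronic element that suppresses the proximal site. Exchanging one suppressor for another would change little, while overwriting inert blocks would mimic the loss of enhancers. The conserved block's activity therefore remains open.

She should examine the linker and each new junction for conserved intronic elements, exonic enhancers and exonic silencers, including all family variants. Above all, she should replace the key blocks with six to nine unrelated, screened ten-mers in triplicate reactions, because motif searches miss some active sequences.

At each position, she should calculate distal / (distal + proximal), openly reclassify replacements that have a motif and behave as it predicts, and display unexplained outliers. She can then test the native block against the remaining mean at p below 0.01, consider the spread among replacements, and recheck against the most suppressive one. Linker effects can vary with position, and results in extract need confirmation in the endogenous gene.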